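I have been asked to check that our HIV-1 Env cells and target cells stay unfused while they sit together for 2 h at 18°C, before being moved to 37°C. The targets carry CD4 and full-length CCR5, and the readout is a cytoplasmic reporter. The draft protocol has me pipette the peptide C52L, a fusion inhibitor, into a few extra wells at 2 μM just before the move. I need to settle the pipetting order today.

A peptide going in at the end of a cool incubation makes me pause. That timing is a mistake when sulfated S22 is rescuing CCR5 that lacks its N-terminus. For some Env, at least, having 200 μM S22 there through 2 h at 27°C, before 2 h at 37°C, gives severalfold more fusion, and a late dose forfeits the gain.

But my receptor is complete, and my peptide is an inhibitor. Nothing is being rescued. C52L is there to stop any further fusion once the plate warms, so that signal in those wells reflects what had already fused in the cool. If I added it on mixing, it would block the very events I am looking for, and blank wells would tell me nothing about the 18°C step.

I will need uninhibited wells to show that the cells can fuse, and wells without Env to define background. The C52L wells must stay at that background for me to call fusion arrested.

The draft is right. I will add 2 μM C52L immediately before warming.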